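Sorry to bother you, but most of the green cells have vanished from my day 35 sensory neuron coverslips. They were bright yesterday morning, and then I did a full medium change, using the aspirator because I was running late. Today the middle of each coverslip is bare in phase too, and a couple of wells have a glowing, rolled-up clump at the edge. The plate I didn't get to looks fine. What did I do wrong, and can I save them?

The neurons almost certainly peeled off during the medium change. By day 35 they form a connected sheet that suction or a jet of medium can lift in one piece. The glowing clumps are that sheet rolled up, and the rest probably went into the aspirator. It's a very common accident.

The bare coverslips won't recover, but the clumps may. Leave them undisturbed for two or three days, or move them with a wide-bore tip onto fresh laminin-coated coverslips, in just enough medium to cover them until they attach. New neurites mean they're alive. They won't unroll, so use them for trial staining rather than quantitative comparisons. Gentle dissociation and replating with ROCK inhibitor is possible, but expect heavy losses.

Use the untouched plate for your experiment. Change half the medium by hand, adding warm medium slowly down the wall and never uncovering the cells. Including laminin at 1 to 2 micrograms per mL weekly helps them hold on. Check the edges before each feed, and bring the experiment forward if they start lifting.

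If you'll be short of coverslips, start replacements now. Next time you're running late, healthy cultures whose medium hasn't yellowed can usually wait until morning.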